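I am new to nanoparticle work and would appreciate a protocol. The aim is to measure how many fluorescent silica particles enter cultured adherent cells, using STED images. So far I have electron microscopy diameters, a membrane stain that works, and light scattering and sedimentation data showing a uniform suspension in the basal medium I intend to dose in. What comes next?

First switch the exposure to complete medium with 10% serum, because this choice can decide whether anything is countable. In basal medium, even a uniform suspension can build agglomerates a micrometre or more across once it meets cell membranes. No excitation setting then works: enough light to see individual particles saturates the detector on the agglomerates, which also lack the intensity minima needed for splitting. Serum proteins probably help by coating silica and making it less adhesive.

Calculate the mass concentration as C = Nρπd³/6, taking N near 9 × 10¹⁰ per mL, ρ as 1.8 g/cm³, and d as your measured diameter in centimetres, which gives g/mL. Dilute freshly, incubate for five hours, wash twice, and fix.

Next, let images of a few exposed cells tell you whether dispersion is adequate, since behaviour varies with cell type and particle coating. Large surface patches call for a smaller dose. Distinct spots mean you can acquire stacks, deconvolve, threshold, and separate by watershed. State the result as intracellular objects per cell in the presence of serum.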